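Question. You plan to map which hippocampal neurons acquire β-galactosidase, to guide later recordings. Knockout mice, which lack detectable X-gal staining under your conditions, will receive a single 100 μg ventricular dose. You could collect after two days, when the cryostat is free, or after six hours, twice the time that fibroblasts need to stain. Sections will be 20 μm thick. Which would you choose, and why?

Model answer. Endogenous activity is the usual concern, but these knockouts have no detectable background.

What matters is that the shorter wait is calibrated on an especially prompt responder. Slower targets examined then will be classed as unresponsive. In cerebellar cultures, for instance, a working knockdown of the protein DPP6 can look inert before two weeks, probably because the neurons are still maturing.

Doubling the fibroblast interval gives no assurance for neurons deep in tissue. A six-hour map would show chiefly vessels and omit cells worth recording.

I would choose two days. Activity is mainly perivascular even at 24 hours, and 48 hours is the earliest point known to give hippocampal neuronal staining. Waiting probably costs little, since the enzyme's half-life in fibroblasts is about nine days. I would score each neuronal layer separately from vessels, and examine a further group at 72–96 hours before marking any layer as unreached.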